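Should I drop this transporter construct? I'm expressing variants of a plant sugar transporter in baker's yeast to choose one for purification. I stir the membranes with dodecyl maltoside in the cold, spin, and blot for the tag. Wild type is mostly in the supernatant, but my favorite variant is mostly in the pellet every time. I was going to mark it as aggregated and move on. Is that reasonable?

Marking it as aggregated now could condemn a variant that is merely harder to extract. Gentle detergent can leave dispersible material in the pellet very reproducibly, and soluble wild type doesn't exclude that.

For both constructs, make extracts at matching protein concentrations and split them. Sonicate one tube while it's still in detergent, before any spin. Try eight 5-second bursts on ice, avoiding froth. Sonicating the pellet in urea afterward won't answer the question.

Spin the pairs identically, dissolve the washed pellets in the starting volume of buffered 8 M urea with 1% SDS, and load equal volumes. Compare pellet/(pellet + supernatant). If the variant still exceeds wild type after sonication, you have support for aggregation. If the gap closes, you have detergent-insoluble, sonication-sensitive material.

This advice rests on limited mitochondrial evidence, so check that your settings leave a known aggregate behind and extract a well-behaved membrane protein. Also, released doesn't mean folded. Test function before committing, and keep extraction gentle when you need native complexes.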